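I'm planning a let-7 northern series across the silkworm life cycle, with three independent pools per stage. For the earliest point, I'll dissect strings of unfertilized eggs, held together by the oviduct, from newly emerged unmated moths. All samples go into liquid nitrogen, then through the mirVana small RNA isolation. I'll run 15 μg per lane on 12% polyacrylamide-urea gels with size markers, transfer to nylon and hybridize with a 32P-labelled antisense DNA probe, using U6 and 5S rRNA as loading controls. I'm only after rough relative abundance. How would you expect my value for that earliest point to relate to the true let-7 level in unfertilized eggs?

The tissue holding your eggs together will be extracted along with them. It is adult somatic tissue, and insect let-7 rises around metamorphosis and persists in adults, while generally being scarce in eggs and early embryos.

The eggs dominate by mass, but that is weak protection against a large concentration difference. As a rough illustration, if maternal tissue supplies 5% of the small RNA and is twenty times richer in let-7, it doubles your signal. If the eggs have almost none, it supplies nearly the whole band. U6 and 5S occur in both tissues, so neither will expose this.

Freezing and grinding could add to the bias, because any eggs whose tough chorion survives will release little RNA while the soft duct lyses readily. Thorough powdering should make that minor.

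I would expect your value to overestimate egg let-7, possibly creating an apparent maternal deposit that vanishes in laid eggs. That matters even for a rough profile, although the size needs measuring. Strip off the duct and ovariole sheath and rinse the eggs before freezing, or collect and wash eggs laid by unmated females. Run the removed tissue in an adjacent lane.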